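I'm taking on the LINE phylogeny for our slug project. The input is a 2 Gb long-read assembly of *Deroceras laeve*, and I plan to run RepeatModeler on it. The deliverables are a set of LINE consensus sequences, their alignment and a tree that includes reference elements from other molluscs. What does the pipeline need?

This species does make me pause. When RepeatModeler and RepeatMasker are used to total up its repeats, they miss most of the tandem sequence, and a separate Tandem Repeats Finder run adds more than a quarter of the assembly. If I owed anyone an overall repeat percentage, I would include that run.

But my deliverables are consensus sequences and a tree, with no total or mask among them. LINEs are interspersed elements, which is what RepeatModeler is designed to collect. Mapping tandem arrays afterwards would give me a set of coordinates that never enters the alignment, so it would have no effect on the phylogeny.

The effort belongs in the LINE sequences themselves. I'll pull the LINE families from the library, check their classification, and keep those with a usable reverse transcriptase domain. Then I'll align the translated domains with the reference elements and infer the tree with branch support. RepeatModeler goes ahead in the ordinary way, without a separate tandem search.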